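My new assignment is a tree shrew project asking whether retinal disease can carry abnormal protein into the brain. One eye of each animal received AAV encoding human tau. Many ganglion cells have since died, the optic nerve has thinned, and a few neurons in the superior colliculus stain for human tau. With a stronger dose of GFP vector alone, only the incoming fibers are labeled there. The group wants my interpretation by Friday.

The thinned nerve changes my reading. Dying retinal terminals could have spilled vector into the colliculus, making local tau synthesis a prime candidate. The GFP animals kept their axons, so their stronger dose earns protein transfer no extra credit. I will request GFP mixed with the injurious tau dose, beside GFP alone, matching particle totals, capsid, promoter and timing. Green collicular neurons only in damaged pathways would point to nonspecific spread. Direct proof of spillage is lacking, so I also want transgene RNA localized. On Friday I will report both routes as open.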